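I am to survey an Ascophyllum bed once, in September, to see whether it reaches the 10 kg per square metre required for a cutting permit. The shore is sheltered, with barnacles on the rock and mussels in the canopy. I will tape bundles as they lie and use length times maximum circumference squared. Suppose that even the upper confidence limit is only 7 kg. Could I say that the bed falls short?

The tape will take in animals along with weed, and a total with a second contributor overstates the first. Bacterial polysaccharide is similarly overestimated when an antibiotic precipitates the dye that it is supposed to bind. If I were following these plants for years, variable settlement would mimic growth, and untangling them would break shoots. I would then use girth 2–3 cm above the holdfast, despite its poorer fit.

But to spoil this decision, mussels would have to make the estimate too low, and they only raise it. A bed that fails with their help also fails without it. I will use maximum circumference as planned and, given that result, report that the stock is below the requirement.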